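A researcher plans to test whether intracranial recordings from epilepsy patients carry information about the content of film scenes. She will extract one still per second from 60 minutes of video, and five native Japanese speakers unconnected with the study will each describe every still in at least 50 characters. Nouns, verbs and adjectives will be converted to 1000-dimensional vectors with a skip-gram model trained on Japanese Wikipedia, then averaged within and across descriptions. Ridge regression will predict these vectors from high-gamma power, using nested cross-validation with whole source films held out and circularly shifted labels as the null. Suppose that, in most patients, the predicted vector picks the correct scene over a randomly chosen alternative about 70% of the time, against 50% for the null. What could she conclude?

My first thought is that skip-gram vectors were developed on large bodies of written text with clear word boundaries, and they rely on usage reflecting meaning. Japanese needs segmentation, but extracting nouns, verbs and adjectives already entails that, and ordinary scene vocabulary should be well covered by Japanese Wikipedia.

Could the labels reflect the annotators more than the scenes? Synonyms get similar vectors, and averaging five descriptions dilutes individual quirks. To create 70% accuracy, those quirks would have to track patients' brain activity in unseen films independently of what was on screen. I see no plausible route for that, so wording noise should mostly lower accuracy.

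Regression testing also assumes independent samples, which neighbouring stills are not. However, holding out whole films prevents leakage between adjacent frames, and circular shifting preserves autocorrelation in the null, which sits at 50%.

I think she can conclude that, in most patients, high-gamma activity carries information about scene content as people describe it, and that this generalises to held-out films at about 70% pairwise accuracy. That answers her question, although it leaves open whether the information is coded as abstract meaning or as visual and auditory features that accompany it.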